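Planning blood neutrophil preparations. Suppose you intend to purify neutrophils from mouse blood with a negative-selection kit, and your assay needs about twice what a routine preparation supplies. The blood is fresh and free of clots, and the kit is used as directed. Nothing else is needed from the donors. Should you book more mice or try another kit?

Your final count reflects how many neutrophils were circulating and what fraction survived selection. Depleting donor platelets can double or triple that count, on thin evidence from human FcγRIIA transgenic mice. Platelet-bound neutrophils may otherwise be discarded, or depletion may raise circulating numbers.

1. Count Ly6G-positive cells and their CD41-positive share before and after one untreated isolation. This gives recovery and aggregate frequency, which may differ with strain, kit and anticoagulant.
2. If recovery is poor but starting aggregates are rare, troubleshoot the kit and handling, since little points to platelets.
3. If aggregates are common, pilot depletion, because simply bleeding more mice could waste animals. No best regimen is established. Start with about 2 µg/g of intravenous anti-GPIbα, several hours to a day before bleeding.
4. Confirm over 90% depletion using CD41, so the pilot is interpretable. Watch for bleeding, and for shock or thrombosis in mice expressing human FcγRIIA.
5. Include isotype-treated donors to control for the injection. Adopt depletion if yield per mL rises while activation and your readout stay unchanged.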